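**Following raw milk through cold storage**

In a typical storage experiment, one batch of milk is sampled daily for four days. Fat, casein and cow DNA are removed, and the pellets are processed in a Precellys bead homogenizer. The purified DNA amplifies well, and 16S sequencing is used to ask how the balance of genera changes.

Good amplification can conceal uneven lysis. Beating alone, however vigorous, tends to underestimate Staphylococcus, Streptococcus and Shannon diversity. Precede it with two 30-minute digestions, first with lysozyme and mutanolysin at 37 °C, then with proteinase K at 55 °C.

Greater force does not ensure a truer profile. Process a known mixture of whole cells, including these genera, Corynebacterium and Gram-negatives, at mild and harsh settings, and use the one that reproduces it best. Reports on digestion conflict, so confirm its effect using replicate portions of your milk with and without enzymes.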